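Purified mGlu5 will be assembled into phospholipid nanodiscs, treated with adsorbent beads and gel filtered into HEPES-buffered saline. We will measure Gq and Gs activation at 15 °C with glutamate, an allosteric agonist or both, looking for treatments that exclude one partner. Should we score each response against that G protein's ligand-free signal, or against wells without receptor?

**Comments.** Minimal mixtures can lose interactions that depend on a protein's normal environment. With mGlu5 in detergent micelles, this ligand combination can leave Gq working while Gs activation disappears, imitating selectivity. That requires the receptor to be in detergent during the assay. Here the beads and column remove it, and the discs supply a bilayer, so the comparison can proceed in this one format.

Use the ligand-free signal. Receptor-free wells would let the receptor's basal activity count as a ligand effect.

1. Start with 20 nM receptor, 100 nM G protein and 100 nM fluorescent GTPγS for ten minutes.
2. Titrate the ligands to saturation.
3. Compare each treatment with its matching ligand-free wells by Dunnett's test.
4. Compare treatments directly, and report any reproducible loss of one partner as selectivity in these nanodiscs.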